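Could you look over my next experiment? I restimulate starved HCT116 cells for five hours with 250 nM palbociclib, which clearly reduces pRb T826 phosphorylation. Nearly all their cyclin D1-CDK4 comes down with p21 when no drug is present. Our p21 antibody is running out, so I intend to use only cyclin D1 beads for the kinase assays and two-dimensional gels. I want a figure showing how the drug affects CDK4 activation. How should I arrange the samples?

Your evidence that the two antibodies collect much the same complexes comes from untreated cells. Palbociclib appears to change that overlap, leaving active CDK4 without p21, where cyclin antibodies still catch it. Since washing should also remove the drug, expect cyclin D1 beads to keep their activity and T172 phosphorylation. The decline should appear on p21 beads, so order more antibody.

Divide every lysate among cyclin D1, cyclin D3 and p21 precipitations. Measure activity, CDK4, cyclin and p21 in each. Calculate the most acidic CDK4 spot over total CDK4, and activity over recovered CDK4, and show recovery alongside. Add a culture given roscovitine for the entire stimulation to prove that you can see cyclin-bound phosphorylation fall.

Put your T826 signal, relative to total pRb, first in the figure, because it establishes inhibition. Keep the dose even if the cyclin lanes look unchanged.

The redistribution is inferred from qualitative blots in a single line. Test it by depleting p21 and precipitating cyclin D1 from the remainder, which should retain the active kinase.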